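How much does a negative result tell you? Driving fluid through a short rat lymph vessel usually damps its pumping. The same modest pressure seldom affects a long one, probably because the flow is too feeble, though the vessel can respond when its signalling is boosted.

A feeding rat may also ignore every paw-testing filament applied to its chin, then withdraw from a heavier one. Through different biology, both tests can fall short of a threshold and so hide a real capacity.

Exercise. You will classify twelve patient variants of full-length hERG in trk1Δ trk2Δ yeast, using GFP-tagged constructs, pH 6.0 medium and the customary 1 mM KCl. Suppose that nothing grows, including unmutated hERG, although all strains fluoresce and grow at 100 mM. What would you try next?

Solution. As with the pressure and the filaments, the test strength was set for something else. Potassium may be too scarce for even normal hERG, making harmless variants look as dead as damaging ones. Here the stimulus also has an upper limit, because enough potassium feeds cells without any channel.

Raise the potassium before rebuilding constructs. hERG can rescue at about 5–10 mM despite failing at 1 mM, although other laboratories' mixed results make a local check essential. Compare unmutated hERG with empty vector at 2, 5, 7.5, 10, 15, 20 and 30 mM. If they separate reproducibly, retest the variants just below the onset of empty-vector growth, alongside both controls and a known inactive allele.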